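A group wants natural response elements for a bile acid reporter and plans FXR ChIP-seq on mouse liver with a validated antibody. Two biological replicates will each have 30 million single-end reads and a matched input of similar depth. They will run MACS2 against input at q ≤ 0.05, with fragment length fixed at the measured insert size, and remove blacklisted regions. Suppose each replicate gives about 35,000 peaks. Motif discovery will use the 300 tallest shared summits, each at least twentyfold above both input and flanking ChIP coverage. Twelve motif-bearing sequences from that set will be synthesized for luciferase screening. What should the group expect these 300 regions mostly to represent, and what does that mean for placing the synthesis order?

Start with how these regions were chosen. A list of 35,000 peaks probably includes many weak or indirect sites, but the group is taking less than one percent of it. What matters is whether something besides FXR binding could produce a reproducible summit twentyfold above both input and its own surroundings.

Collapsed repeats and extra genomic copies can make very tall piles of reads. Those would also appear in the matched input, however, and the blacklist removes many of the worst. Open chromatin shears readily, but the input shares much of that bias too.

The input never goes through immunoprecipitation, so it cannot reveal chromatin that sticks to beads or antibody. That deserves thought in liver, where some genes are transcribed very heavily, and such stickiness would repeat in both animals. Yet it should mostly give modest or broad enrichment over active regions. A summit standing twentyfold above its flanks in the same ChIP sample is hard to explain that way. A few sticky promoters might survive, but I would not expect them to dominate.

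Could the antibody be catching another protein at sharp sites? Its validation makes that unlikely. FXR could also be tethered through other liver factors, but choosing sequences that carry its own motif favors direct binding. With fragment length fixed at the measured value, badly misplaced summits are also little cause for worry.

That leaves the gap between occupancy in liver and activation in a reporter. A bound element may depend on neighboring factors or chromatin that the plasmid lacks, so peak height need not predict induction. This is exactly what screening twelve candidates will sort out.

I would expect the 300 regions mostly to be real FXR binding sites, with the leading motif being IR1, the inverted repeat with a one-base spacer that FXR binds with RXR. The group should place the order as planned, taking care that each sequence contains a good IR1 near the summit within its native flanks. I am confident about the binding, though less sure how many of the twelve will respond strongly.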